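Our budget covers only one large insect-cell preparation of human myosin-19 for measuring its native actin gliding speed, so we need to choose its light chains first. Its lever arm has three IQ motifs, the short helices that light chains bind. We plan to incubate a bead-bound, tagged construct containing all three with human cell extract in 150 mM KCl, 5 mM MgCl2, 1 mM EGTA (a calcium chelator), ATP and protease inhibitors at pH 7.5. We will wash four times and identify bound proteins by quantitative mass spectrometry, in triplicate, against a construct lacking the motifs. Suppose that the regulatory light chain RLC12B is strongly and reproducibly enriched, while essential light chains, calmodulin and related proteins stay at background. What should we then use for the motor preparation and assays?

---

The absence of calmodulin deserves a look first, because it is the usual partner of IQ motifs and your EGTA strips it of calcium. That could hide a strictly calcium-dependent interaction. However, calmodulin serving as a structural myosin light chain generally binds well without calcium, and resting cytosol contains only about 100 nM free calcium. Yet does binding in a cell imply surviving four washes? In cytosol, a departing calmodulin is promptly replaced, whereas on washed beads it is gone for good. One tight RLC12B site would explain your entire result while saying nothing about the other two motifs.

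The pulldown cannot identify their occupants, and here the answer rests on a small amount of experimental evidence about the motor. Myosin-19 tends to lose calmodulin in EGTA pulldowns, yet needs it for full gliding speed in EGTA. Its lever appears to carry one regulatory chain and two calmodulins. Extra regulatory chain slows the calmodulin-supplemented motor, probably by competing for those sites.

Co-express the heavy chain with both RLC12B and calmodulin, keep free calmodulin present during purification and gliding, and leave free RLC12B out. Beforehand, run a parallel pulldown in 1 mM calcium, which should reveal calmodulin. With the purified motor, titrate calmodulin from 0 to 10 µM in EGTA and measure speed on the plateau. I am confident about including calmodulin, though less sure that the native composition is identical in every tissue.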